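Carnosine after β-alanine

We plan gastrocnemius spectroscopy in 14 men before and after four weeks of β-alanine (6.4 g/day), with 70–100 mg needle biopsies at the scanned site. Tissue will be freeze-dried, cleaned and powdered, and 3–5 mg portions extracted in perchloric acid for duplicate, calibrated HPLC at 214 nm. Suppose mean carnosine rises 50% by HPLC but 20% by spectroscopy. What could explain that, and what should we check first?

Let's put both methods on one scale. Baseline carnosine is roughly 22 mmol/kg dry muscle, or 5 mmol/kg wet. HPLC then implies a gain of 2.5 mmol/kg wet, reasonable after about 180 g of β-alanine, while spectroscopy implies only 1.

Could the needle have sampled unrepresentative tissue? Fast fibres hold up to roughly twice the carnosine of slow fibres, so moving from 50% to 60% fast changes a sample by about 7%. We need a 25% bias (1.5/1.2), equivalent to second biopsies averaging nearly 90% fast. With hundreds of fibres per biopsy, mixed powder and 14 men, sampling should shift the mean by only a few percent.

Spectroscopy measures small imidazole peaks near 7 and 8 ppm, against water roughly ten thousand times more concentrated. Any unchanging signal included in the fit dilutes the percentage rise. To turn 50% into 20%, we need background equivalent to about 7.5 mmol/kg. Free histidine, at roughly 0.4, cannot supply that. Protein-bound histidine and other broad signals are plentiful but only partly visible, so their contribution depends on baseline fitting, which is uncertain for such weak peaks.

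We could also have a scaling error, but the second scans would need to read 20% low. Muscle water changes by only a few percent, though shimming, voxel placement and relaxation differences could add more.

Our likeliest explanation is that spectroscopy understates the rise through combined background and quantification errors, although these means cannot identify the cause. We should first inspect the paired raw spectra for signal-to-noise, linewidth, voxel position and water reference, then refit the 8 ppm peak consistently. Plotting those values against HPLC in matching units would help reveal an offset. Meanwhile, 50% is the better estimate.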